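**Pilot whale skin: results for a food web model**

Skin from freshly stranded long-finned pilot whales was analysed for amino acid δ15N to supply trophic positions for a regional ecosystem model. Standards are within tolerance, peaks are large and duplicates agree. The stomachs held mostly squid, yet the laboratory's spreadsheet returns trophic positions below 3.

The spreadsheet probably uses glutamic acid minus phenylalanine, a gap that grows less than assumed in cetaceans. Try proline: TP = 1 + (Pro − Phe − 3.1)/4.5. This suits Norwegian killer whale skin, but has a mixed record elsewhere and can misrank species. Before adopting it, confirm that your pilot whale skin gives roughly one plus the diet-weighted prey TP, and reject it if far off. Compare only within one population and tissue. For subtler diet differences, cluster profiles of several amino acids, since threonine is unreliable.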